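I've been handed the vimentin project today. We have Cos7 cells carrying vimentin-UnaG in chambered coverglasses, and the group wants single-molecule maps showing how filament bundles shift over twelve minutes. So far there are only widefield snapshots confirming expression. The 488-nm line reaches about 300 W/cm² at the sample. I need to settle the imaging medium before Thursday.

My instinct is to leave oxygen in, since it drives UnaG's off-switching. Yet stripping it out leaves blinking intact, lengthens events about fivefold and gives me more photons. It should also help prevent the light from freezing those bundles. I'll make phenol-red-free, high-glucose DMEM with 75 mM HEPES, pH 8, and 2% w/v glucose, adding 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin at the microscope. Hours of survival are likely, though the evidence is narrow, so I'll check movement against unlit cells that afternoon.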